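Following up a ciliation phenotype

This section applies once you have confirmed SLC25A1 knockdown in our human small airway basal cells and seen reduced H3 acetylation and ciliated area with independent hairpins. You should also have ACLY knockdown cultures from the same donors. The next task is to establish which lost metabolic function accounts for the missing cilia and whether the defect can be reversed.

1. Express SLC13A5 in SLC25A1 knockdown cells, then feed half the inserts citrate. These cells otherwise admit little of it. Confirm an intracellular increase, and anticipate partial rescue only in the fed inserts.
2. Add back hairpin-resistant wild-type and R282H carriers at comparable protein levels. The mutant cannot transport, so it isolates that function.
3. Never use ACSS2 plus acetate as your sole rescue. Expect additional loss of cilia, even though ACSS2 elevates bulk acetyl-CoA. Its failure leaves an acetyl-CoA mechanism open.
4. To examine that route, set up all four enzyme and acetate combinations in control and knockdown cells. Separate pools and overexpression injury both remain possible, and you must measure the loss yourself.
5. Look up the medium's acetate content. At 1.8 mM, another 2 mM may add no acetyl-CoA.
6. Assay FOXJ1 promoter accessibility and H3K27 acetylation about two days after airlift, since chromatin defects appear early.
7. Quantify ciliated area, FOXJ1 transcript and goblet cells near week three. Fate defines success, and goblet cells reveal whether differentiation is broadly blocked.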